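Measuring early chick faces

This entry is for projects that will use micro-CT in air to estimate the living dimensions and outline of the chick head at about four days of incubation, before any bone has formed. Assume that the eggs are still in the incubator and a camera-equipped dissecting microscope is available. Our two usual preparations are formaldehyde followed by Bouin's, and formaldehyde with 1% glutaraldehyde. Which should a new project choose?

Adopt neither untested. In day 10.5 mouse heads, the Bouin's sequence can remove about a quarter of linear size and alter shape. The 1% mixture shrinks them far less, but they can still be deformed after scanning in air. For chicks these are risks, and even mouse results vary among labs, so run a pilot.

1. Photograph six to ten fresh embryos per candidate preparation, submerged beside a scale. Fixed specimens alone cannot reveal an error that they all share.

2. Include a third candidate: 4% formaldehyde with 5% glutaraldehyde in phosphate-buffered saline overnight at 4°C, then 1 hour in iothalamate meglumine at room temperature. It is the first one to try, because it distorts mouse heads less than either usual preparation, at a cost of just under a tenth of linear size.

3. Photograph each embryo in the same view after every fixation step and after scanning. This shows when any change occurs.

4. Reposition a few and photograph them again, so that you can distinguish real changes from positioning error.

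5. Compare each head with its own fresh image. Calculate processed size divided by fresh size, then overlay the landmarks at a common size to judge shape. A head can pass one test and fail the other.

6. If the fraction retained is consistent, first try dividing later measurements by it. Centroid size is linear and needs no cube root. Do not borrow a mouse factor, and calibrate stages separately if they differ.

7. If deformation approaches the differences you hope to describe, try gentler transfers and a supported mount, then remeasure. No scale factor restores an outline.

8. Choose the preparation that best keeps shape while changing size predictably, and use it for every group in the project.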